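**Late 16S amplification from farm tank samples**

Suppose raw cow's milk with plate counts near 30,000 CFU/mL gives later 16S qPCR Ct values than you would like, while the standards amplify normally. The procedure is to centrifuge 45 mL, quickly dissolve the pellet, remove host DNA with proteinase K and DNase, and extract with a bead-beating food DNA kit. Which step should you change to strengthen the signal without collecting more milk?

Milk casein is packed into micelles that are held together by calcium and sediment along with bacteria. EDTA breaks them up by binding that calcium. In this workflow, a brief, small dose on the pellet leaves the Ct nearly two cycles higher than a tenfold larger dose given to the whole milk. One possible reason is that pelleted casein hinders proteinase K, although dose and contact time could also account for the difference.

**What to leave alone:** A low total DNA reading is no reason to drop the enzyme treatments. Host depletion normally cuts total DNA about tenfold while raising the bacterial share.

**What to change:** Move the EDTA to the beginning and increase it. Into each 45 mL of milk, mix 3.0 mL of 0.5 M EDTA at pH 8.0 and 2.0 mL TE. Only then centrifuge, at 13,000 × g and 4 °C for 20 minutes. Skim away the fat, resuspend the pellet in about 1 mL of supernatant, and continue with your existing depletion and extraction.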